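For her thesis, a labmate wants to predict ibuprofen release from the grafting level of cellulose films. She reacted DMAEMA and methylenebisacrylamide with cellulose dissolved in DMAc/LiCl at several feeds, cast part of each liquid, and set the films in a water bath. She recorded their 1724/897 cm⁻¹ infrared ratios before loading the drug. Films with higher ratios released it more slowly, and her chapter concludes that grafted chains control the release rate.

That conclusion is premature, because her predictor may mostly measure embedded PDMAEMA microgel. These crosslinked particles, about 30 µm in size, survive washing and can multiply the ratio roughly tenfold or more. She should thin her leftover liquids to five times their volume with DMAc/LiCl, centrifuge for ten minutes at 1,450 × g, and put the supernatants through a 10–16 µm filter, all before adding water. Repeating both measurements on films made from the purified material will test whether the relationship holds without the coarse gel.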